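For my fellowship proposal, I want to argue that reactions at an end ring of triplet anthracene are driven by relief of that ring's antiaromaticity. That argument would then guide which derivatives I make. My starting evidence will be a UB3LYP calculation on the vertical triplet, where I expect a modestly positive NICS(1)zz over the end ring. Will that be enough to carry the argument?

My number will come from one method's description of the triplet, and this ring's label changes with that choice. It is weakly antiaromatic with UB3LYP, nonaromatic with full π-space CASSCF and weakly aromatic with UHF. The spread doesn't tell me which is right, so my premise is unsettled.

I'll run UHF beside UB3LYP with identical geometry and basis and report both. Opposite signs or a near-zero value will mean writing "method-dependent" and adding CASSCF as a third opinion if affordable. I won't choose derivatives on this argument alone.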